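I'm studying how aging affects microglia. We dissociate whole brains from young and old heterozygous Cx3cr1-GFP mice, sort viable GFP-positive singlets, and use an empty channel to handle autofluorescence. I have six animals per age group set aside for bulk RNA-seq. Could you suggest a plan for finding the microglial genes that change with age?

Define microglia with additional markers first. Border-associated macrophages and monocytes express *Cx3cr1* themselves, just as several non-macrophage populations express *mpeg1.1* in larval zebrafish. They survive autofluorescence gating, and age-related shifts in their numbers can resemble microglial regulation.

Within GFP, collect CD11b-positive, CD45-low, TMEM119-positive, CD206-negative cells. Pilot this at both ages, checking that *Mrc1* and *Ccr2* fall relative to total GFP cells. Examine the rejected cells too, because reactive microglia can lose TMEM119. If the panel fails, use single-cell sequencing and total the microglial counts for each mouse.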